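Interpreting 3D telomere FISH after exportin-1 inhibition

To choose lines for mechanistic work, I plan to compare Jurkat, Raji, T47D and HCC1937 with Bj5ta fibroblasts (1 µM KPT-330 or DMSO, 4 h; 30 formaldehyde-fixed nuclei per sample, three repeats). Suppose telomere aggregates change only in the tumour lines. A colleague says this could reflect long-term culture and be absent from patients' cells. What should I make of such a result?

The deciding detail is that you are choosing cell lines for mechanistic work. Long-term culture can alter telomeres and drug responses, so your colleague's point would matter if you were predicting responses in patients. Your next experiments will use these same lines, however, and a reproducible response is useful however they acquired it. Each line also has its own DMSO control, which accounts for its baseline aggregation.

Take the result as showing that KPT-330 changes telomere aggregates in these four tumour lines, with no detectable change in Bj5ta under the same conditions. Choose the lines with the largest, most consistent shifts across repeats, and keep Bj5ta as your comparator.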